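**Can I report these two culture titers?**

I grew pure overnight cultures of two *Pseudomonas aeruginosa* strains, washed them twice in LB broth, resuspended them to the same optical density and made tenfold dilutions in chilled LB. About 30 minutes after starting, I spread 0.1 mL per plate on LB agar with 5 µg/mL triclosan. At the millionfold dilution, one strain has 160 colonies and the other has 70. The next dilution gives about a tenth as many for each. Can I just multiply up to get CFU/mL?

**Best answer:** Yes, the ordinary calculation applies.

There is one circumstance in which I would hesitate over these plates. When *P. aeruginosa* spends about half an hour in phosphate-buffered saline before going onto LB-triclosan, many living cells can fail to form colonies. The shortfall differs between strains and seems to vary with crowding on the plate. People in that position should change to Vogel–Bonner minimal agar or handle their cells in LB.

Your washes and dilutions were all in LB, so the cells never had that exposure. Triclosan at this concentration does not by itself measurably reduce recovery, and your counts step down tenfold as they should. You have no reason to change agar or adjust the numbers.

Use CFU/mL = colonies × dilution factor ÷ plated mL. The first suspension contains 160 × 10⁶ ÷ 0.1 = 1.6 × 10⁹ CFU/mL, and the second contains 7 × 10⁸ CFU/mL. Report those values, and repeat with independent cultures, as you normally would, before claiming that the strains consistently differ.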